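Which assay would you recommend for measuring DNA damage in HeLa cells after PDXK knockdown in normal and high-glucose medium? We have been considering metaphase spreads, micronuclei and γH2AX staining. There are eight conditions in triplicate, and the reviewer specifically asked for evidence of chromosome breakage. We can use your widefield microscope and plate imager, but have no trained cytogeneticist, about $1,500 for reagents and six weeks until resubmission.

I'd use the cytokinesis-block micronucleus assay with centromere staining. It is quick to learn, and centromere-negative micronuclei indicate chromosome fragments, which addresses the reviewer's request. γH2AX alone also reflects replication stress, while 24 sets of HeLa spreads would be difficult for a beginner.

After about 72 hours of knockdown and glucose treatment, add cytochalasin B at 3 µg/mL for 24 to 30 hours. Fix in 4% formaldehyde, permeabilize, and stain with DAPI, a cytoplasmic marker and CREST or anti-CENP-A antibody. Score 1,000 binucleate cells per replicate blind, recording mono- and multinucleate cells to track proliferation. Count on the plate imager, then classify 50 to 100 micronuclei per condition and replicate using widefield z-stacks, so that you don't miss centromeres.

Include mitomycin C as a breakage control, low-dose nocodazole for chromosome loss, and mannitol for osmolarity. Check your medium too, because standard DMEM is rich in B6 and may soften the phenotype.

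Allow one week for a pilot, three for independent repeats and two for analysis. Reagents should fit your budget if you already have the knockdown materials. Order the centromere antibody now, and add γH2AX if money remains.

If the reviewer explicitly requires visible breaks, ask a cytogenetics core to quote for spreads on just control and knockdown cells at both glucose levels, and freeze fixed pellets for them as you go.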